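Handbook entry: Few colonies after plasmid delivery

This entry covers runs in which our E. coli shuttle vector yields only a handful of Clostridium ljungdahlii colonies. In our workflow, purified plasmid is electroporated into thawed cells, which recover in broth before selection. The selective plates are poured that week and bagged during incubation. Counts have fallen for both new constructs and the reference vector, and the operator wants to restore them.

Moist plates reduce yields in RK2 matings, where donor and recipient must stay in contact. Electroporation involves no donor, so keep the usual plates and make the standard checks.

1. Check the DNA's integrity and desalt it, because degraded DNA transforms poorly and salt causes arcing.
2. Plate cells without selection before and after pulsing, to distinguish a dead stock from a damaging pulse.
3. Confirm that buffers and media are anaerobic, because oxygen kills these cells.
4. Repeat with fresh competent cells and the reference vector, because competence varies between batches.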